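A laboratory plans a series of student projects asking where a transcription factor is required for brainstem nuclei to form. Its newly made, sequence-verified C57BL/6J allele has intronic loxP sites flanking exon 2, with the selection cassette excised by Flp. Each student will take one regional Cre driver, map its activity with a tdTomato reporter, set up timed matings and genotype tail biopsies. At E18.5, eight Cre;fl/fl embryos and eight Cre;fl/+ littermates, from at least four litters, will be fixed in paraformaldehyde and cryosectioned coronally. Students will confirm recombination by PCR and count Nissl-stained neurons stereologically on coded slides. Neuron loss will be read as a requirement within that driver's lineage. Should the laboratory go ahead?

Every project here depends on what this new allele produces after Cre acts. Each depends just as much on the allele working normally before Cre acts, so what shows that it does? Sequencing confirms the construction, and excising the cassette removes a common source of interference. However, the loxP sites and a residual FRT site remain in introns, which can hold enhancers and splicing signals. The allele is new, and no test of its function is described.

Would the planned comparison expose a weakened allele? Both groups carry Cre, which covers driver effects, but mutants have two engineered copies in every cell while controls keep a wild-type copy. A recessive, body-wide defect would therefore remove neurons only in the mutants, exactly as a lineage requirement would. The reporter and recombination PCR would look as expected. The allele may well be sound, but if it is not, every project could assign the loss to the wrong cells.

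Before assigning projects, I would intercross heterozygotes without Cre and compare fl/fl embryos with wild-type littermates at E18.5, counting neurons, staining the relevant nuclei for the protein and checking that about a quarter of embryos are homozygous. The projects should go ahead as designed only if those embryos are normal. Any loss already present without Cre cannot be credited to a driver's lineage.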